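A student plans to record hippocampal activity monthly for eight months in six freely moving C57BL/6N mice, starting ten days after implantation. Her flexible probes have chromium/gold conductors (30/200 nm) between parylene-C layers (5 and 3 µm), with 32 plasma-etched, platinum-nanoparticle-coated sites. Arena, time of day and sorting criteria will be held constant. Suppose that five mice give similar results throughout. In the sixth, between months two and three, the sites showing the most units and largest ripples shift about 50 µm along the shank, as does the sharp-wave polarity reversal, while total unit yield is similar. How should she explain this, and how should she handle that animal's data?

I start with what these signals mark. Unit density and ripple amplitude peak in the CA1 pyramidal layer, and the sharp wave reverses polarity close to it. All three are anatomical landmarks, and all moved together by the same distance.

Could coating loss or insulation failure imitate that? Either might change which sites record best, but neither would translate a polarity reversal neatly along the shank while preserving yield. Local scarring or a physiological change seems similarly unlikely to shift the whole profile intact.

The consequence that matters is cell identity. Fifty micrometres is comparable to both the thickness of the layer and the range over which spikes can be sorted, so a given site will now sample different neurons and a different part of the field potential.

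I would explain this as roughly 50 µm of probe movement relative to the tissue, and keep the mouse. She should realign each session to the ripple peak and reversal, compare field potentials at matched depths, and treat units across the shift as separate samples unless shifted waveforms convincingly match. She should report the displacement, show that conclusions hold without this animal, and confirm the final position histologically.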